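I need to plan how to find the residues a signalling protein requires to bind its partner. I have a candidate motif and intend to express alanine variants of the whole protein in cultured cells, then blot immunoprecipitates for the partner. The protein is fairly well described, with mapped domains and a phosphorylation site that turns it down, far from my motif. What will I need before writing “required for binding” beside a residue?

I'll need more than a missing band. A substitution can increase phosphorylation at a distant inhibitory site and shut off binding that way. This is at least partly why GEF-H1 S399A loses IKKε when overexpressed in HEK293T cells, and changing inhibitory S886 to alanine lets it bind again. I should find out whether my protein does anything similar.

For each candidate, then, I want four samples in one experiment: wild type, motif mutant, inhibitory-site alanine mutant and double. I'll probe the precipitates for bait, partner and the phosphorylated site, using a site-specific antibody, and express the signals per unit of bait. The singles go against wild type. The double goes against the inhibitory-site mutant, because lifting inhibition may improve binding anyway.

More phosphorylation with complete rescue would point to regulation. Rescue without extra phosphorylation would make me suspect compensation. With no rescue, I'd still be choosing among contact, misfolding and another regulatory site. Partial rescue would leave the residue as a possible contributor, but any rescue means I cross out “required.”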